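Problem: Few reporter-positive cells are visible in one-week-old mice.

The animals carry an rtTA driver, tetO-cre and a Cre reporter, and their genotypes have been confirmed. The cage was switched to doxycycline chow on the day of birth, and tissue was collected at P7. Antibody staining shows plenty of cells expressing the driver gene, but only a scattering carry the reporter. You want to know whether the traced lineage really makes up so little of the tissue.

Inject the next litter directly, giving every pup 100 mg/kg doxycycline intraperitoneally at P0. That is 10 µL per gram of a 10 mg/mL solution in sterile saline. Then keep the dam on 625 mg/kg chow until collection. With diet alone, newborns depend on milk, which probably supplies too little drug and makes the lineage look small. Injecting the dam leaves that dependence in place. Evidence for the benefit is limited, so confirm it by comparing the fraction of driver-expressing cells labeled with and without pup injection.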